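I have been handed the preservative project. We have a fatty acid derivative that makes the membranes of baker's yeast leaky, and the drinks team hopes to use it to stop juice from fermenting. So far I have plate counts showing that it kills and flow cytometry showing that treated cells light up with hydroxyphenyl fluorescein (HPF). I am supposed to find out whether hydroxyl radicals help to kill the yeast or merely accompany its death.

Ordinarily I would chelate iron with dipyridyl and dismiss radicals if survival failed to improve, but that assumes the radicals went away. Alongside a membrane-active agent, dipyridyl that is harmless alone can raise the radical signal, DNA damage and killing. That evidence is bacterial, thin and mixed, so I must check in yeast.

I will cross solvent and preservative with 0, 250 and 500 µM dipyridyl in three independent cultures, measuring colony-forming units (CFU) and HPF throughout, with unstained controls. Killing at each dose is log10(CFU without preservative / CFU with preservative).

What matters most is fluorescence in cells given both agents. If it falls along with killing, radicals may contribute. If it reaches baseline and killing persists, they are probably unnecessary. If it holds or climbs, I have no answer.

Whatever happens, I will compare both readouts with and without oxygen, omitting chelator. That needs anaerobic starters, purged medium, matching lipid supplements in both arms, and an obligate aerobe that fails to grow. Undiminished killing would mean reactive oxygen is not required.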